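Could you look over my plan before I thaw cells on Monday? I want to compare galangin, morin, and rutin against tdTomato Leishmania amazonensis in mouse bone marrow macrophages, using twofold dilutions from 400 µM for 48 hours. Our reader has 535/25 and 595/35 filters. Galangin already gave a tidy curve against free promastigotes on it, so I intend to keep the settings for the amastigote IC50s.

Galangin and morin are flavonol aglycones, and you are about to add them to macrophages. In those cultures, they can raise red background from tens of micromolar upward, despite washing and blanking, and so conceal killing. Your promastigote curve cannot reveal a problem that appears with host cells. Rutin is less suspect, possibly because its 3-hydroxyl carries a sugar, though that mechanism is unproven.

Add matching chamber slides to your plan and use them for the galangin and morin IC50s. Fix, stain with Diff-Quik, and tally amastigotes in 200–500 macrophages per culture. Take percent infected times mean amastigotes per infected cell as the index, then fit 100 × (1 − treated index/vehicle index) against dose.

For all three compounds, read washed, uninfected macrophages at each concentration. Exclude fluorescence wherever they exceed vehicle variation or infected signal rises with dose. Rutin can have a plate IC50 if its clean doses span 50% inhibition.

Check both readouts with miltefosine, and report CC50/IC50 from a 48-hour toxicity assay, since galangin may damage macrophages near its active concentration.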